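A molecular biologist would naturally assume that copying is over once a polymerase reaction leaves its incubation. Yet Dpo4 keeps working when the tube is cooled for primer digestion, and builds leftover primers into dimers that the digestion cannot clear.

A plant physiologist may equally trust the dose of a chitin fragment given to roots. Within minutes, root enzymes shorten it into weaker signals, and the cells appear unduly insensitive. In each case, an active component rewrites the mixture before it is assessed.

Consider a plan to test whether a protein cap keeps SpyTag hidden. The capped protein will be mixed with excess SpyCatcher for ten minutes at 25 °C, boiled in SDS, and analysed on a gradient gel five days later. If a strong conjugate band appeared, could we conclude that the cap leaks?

Here too, potential reactants wait together, so product may postdate the experiment. SpyCatcher is the active component, and the tag, uncovered by denaturation, is its substrate. A sound cap could therefore be discarded as leaky.

The band would give only an upper bound, because coupling can apparently proceed in stored SDS samples, possibly through SpyCatcher refolding. Repeat the reaction, heat at 95 °C for five minutes and run the gel immediately. Alongside it, run partners that were denatured separately and then mixed. Conjugate in that control must have formed after denaturation, so infer a leak only if the fresh reaction clearly exceeds it.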